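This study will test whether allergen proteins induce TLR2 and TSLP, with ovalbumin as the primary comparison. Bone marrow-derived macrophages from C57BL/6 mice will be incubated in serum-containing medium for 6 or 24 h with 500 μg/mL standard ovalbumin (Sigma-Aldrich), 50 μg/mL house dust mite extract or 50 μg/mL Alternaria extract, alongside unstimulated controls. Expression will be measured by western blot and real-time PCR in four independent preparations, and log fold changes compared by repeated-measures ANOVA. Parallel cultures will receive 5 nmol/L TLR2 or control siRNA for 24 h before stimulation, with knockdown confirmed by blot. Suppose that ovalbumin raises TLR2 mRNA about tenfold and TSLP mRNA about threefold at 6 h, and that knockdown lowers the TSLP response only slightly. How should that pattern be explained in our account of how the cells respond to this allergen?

Before attributing this to ovalbumin, consider what comes with it. Standard preparations commonly carry substantial endotoxin. At 500 μg/mL, just ten parts per million by mass would supply 5 ng/mL of lipopolysaccharide, ample to activate macrophages, particularly with serum providing LPS-binding protein. Contamination at or above that level is quite likely. Lipopolysaccharide signals through TLR4 and NF-κB, strongly induces TLR2 within hours and can raise TSLP, so it predicts your whole pattern, including the weak knockdown effect. Unstimulated cells and control siRNA cannot separate it from the protein.

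Residual TLR2 could also preserve signalling, especially as stimulation drives its expression back up. That is less likely if knockdown holds at harvest, and induction of a receptor never showed that it senses the stimulus anyway.

Your account should say that the ovalbumin preparation induced both transcripts, most probably through contaminating endotoxin acting on TLR4, with TLR2 and TSLP rising in parallel. It does not establish a response to the allergen protein or a TLR2-to-TSLP pathway. Measure endotoxin in the lot, then compare endotoxin-free ovalbumin, a matched lipopolysaccharide dose, and TLR4 inhibition or deficient cells. I expect most of the response to disappear with clean ovalbumin. Check the mite and Alternaria extracts too, since both contain microbial ligands.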